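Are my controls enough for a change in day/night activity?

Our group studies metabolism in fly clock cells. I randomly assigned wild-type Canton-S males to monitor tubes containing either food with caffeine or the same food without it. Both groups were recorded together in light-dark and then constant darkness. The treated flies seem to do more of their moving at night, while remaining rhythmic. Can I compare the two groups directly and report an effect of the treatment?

Yes, your untreated group is the appropriate control.

A similar activity pattern needs extra controls when it comes from overexpressing a protein with tim-Gal4. In that setting, even unrelated proteins can change the day/night balance while period and rhythm strength remain normal. Driver-only and UAS-only flies cannot expose the problem, so the protein must be compared with others, such as β-galactosidase and luciferase, under the same driver.

Your animals are wild-type Canton-S. Neither group makes a Gal4-driven protein, so that artifact has no source here, and adding expression lines would tell you nothing about your treatment.

Take each fly's mean day activity, D, and mean night activity, N, and calculate (D − N)/(D + N). Compare treated and untreated flies with a two-sample test, such as Welch's t-test, and give the difference with its confidence interval. Analyze constant darkness separately, using subjective day and night. Plot D and N as well, because a lower index can mean quieter days, busier nights or both. If the difference holds, report that caffeine feeding changed the distribution of activity at this dose.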